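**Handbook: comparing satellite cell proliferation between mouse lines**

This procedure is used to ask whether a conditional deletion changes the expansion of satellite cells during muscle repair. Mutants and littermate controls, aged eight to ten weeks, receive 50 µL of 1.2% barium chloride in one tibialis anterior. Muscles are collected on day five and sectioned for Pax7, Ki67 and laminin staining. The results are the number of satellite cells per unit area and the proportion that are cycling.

Use the standard 50 µL for this procedure. Large injections distort measurements made within two days of injury, when they deplete satellite cells heavily and delay the first division, and 10 µL is the better dose in that window. Proliferation is similar after either volume by about day four. Collection here is on day five, so broad fibre damage takes priority.

1. Match the groups for age and sex, and code the animals. This keeps unrelated variation and the scorer's expectations out of the comparison.
2. Anaesthetise each mouse and provide analgesia under the approved animal protocol, because the injury is painful.
3. Measure 50 µL of 1.2% barium chloride in a microsyringe fitted with a 30-gauge needle. This amount reaches most of the muscle and leaves few intact areas containing resting cells.
4. Insert the needle along the long axis, dispense over approximately ten seconds while withdrawing, and hold briefly before removing it. This customary practice is intended to spread the solution and limit leakage.
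5. Harvest at the same hour on day five, and freeze the opposite muscle as well. Consistent timing matters in rapidly changing tissue, and the uninjected side helps reveal baseline differences between lines.
6. Cut sections at several levels and confirm that the damage is extensive. A missed region could otherwise be mistaken for weak proliferation.
7. Stain both genotypes in one batch, then count Pax7-positive cells per unit of injured area. Shared staining conditions make the counts comparable.
8. Divide the number of cells positive for both Pax7 and Ki67 by all Pax7-positive cells. Call this the cycling fraction, because Ki67 does not record completed divisions.
9. Report density and cycling fraction for each mouse, and compare genotypes in the usual way. The animal is the independent replicate, however many fields were scored.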